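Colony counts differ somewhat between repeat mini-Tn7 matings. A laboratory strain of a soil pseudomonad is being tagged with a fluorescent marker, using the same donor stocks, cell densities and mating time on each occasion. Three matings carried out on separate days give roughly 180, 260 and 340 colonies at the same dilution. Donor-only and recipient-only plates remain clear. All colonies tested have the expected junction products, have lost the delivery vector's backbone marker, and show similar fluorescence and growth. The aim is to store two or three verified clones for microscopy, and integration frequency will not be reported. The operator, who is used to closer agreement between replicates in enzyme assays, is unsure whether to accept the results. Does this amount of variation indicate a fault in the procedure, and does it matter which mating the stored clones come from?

No, this variation does not indicate a fault, and the stored clones can come from any of the three matings. A roughly twofold range between days is normal for conjugation. The count depends on donor and recipient physiology, cell contact, plate moisture, recovery of the mating spot and dilution, and small differences at each step multiply. Agreement as close as that in an enzyme assay would not be expected.

The results that matter are all as they should be. The control plates are clear, the junctions are correct, the backbone is gone, and the clones grow and fluoresce alike. Because mini-Tn7 inserts at a defined site downstream of glmS and in a fixed orientation, a verified clone from the 180-colony mating is as good as one from the 340-colony mating. No repeat or optimisation is needed.

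A sensible choice is one verified clone from each mating. That guarantees independent isolates at no extra cost, so any oddity later seen in one can be checked against the other two. If they have not already been purified, streak each to single colonies, then grow a fresh culture and freeze it at −80°C in 15 to 20% glycerol, recording the mating of origin. Store the untagged parent alongside them as the autofluorescence control for microscopy, since many pseudomonads make fluorescent pyoverdine, especially in low-iron media.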